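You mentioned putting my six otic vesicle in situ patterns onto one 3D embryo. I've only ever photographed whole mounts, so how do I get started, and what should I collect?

I'd scan your whole mounts by optical projection tomography (OPT), then register each to one reference embryo. Your existing probes should work, so find a facility with a scanner and take your best probe through the whole process first.

1. Choose one stage, matching embryos within about two somites and by vesicle shape. Collect five or six per gene to get about four good scans, plus sense controls and several unstained reference candidates.
2. Develop NBT/BCIP more lightly than for photography, since dense stain blocks light. If it hides the thin vesicle wall you need for landmarks, epithelial signal may map into the mesenchyme and falsely overlap domains there. Try several development times, and if the wall still vanishes from the anatomy scan, use fluorescent tyramide detection without glutaraldehyde. Puncture the hindbrain roof to reduce trapping. The vesicle can trap reagents too, so check that signal is epithelial.
3. Postfix in 4% PFA and photograph each embryo, recording somite count, probe and development time. Store briefly in PBS at 4 degrees.
4. Embed in 1% low melting point agarose, dehydrate in methanol and clear in BABB. Scan promptly, because the stain can fade.
5. Collect about 400 views per channel, using transmission for stain (fluorescence for tyramide) and autofluorescence for anatomy. Include the neighbouring hindbrain for orientation.
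6. Register the anatomy in 3D Slicer or Fiji's BigWarp, then apply that transform to the stain. Use the same ear throughout.

Confirm important boundaries on sections or double stains, since mapping cannot reliably separate touching layers, even with tyramide. If you need cellular resolution or have no scanner, multiplex HCR with confocal imaging is the better route.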